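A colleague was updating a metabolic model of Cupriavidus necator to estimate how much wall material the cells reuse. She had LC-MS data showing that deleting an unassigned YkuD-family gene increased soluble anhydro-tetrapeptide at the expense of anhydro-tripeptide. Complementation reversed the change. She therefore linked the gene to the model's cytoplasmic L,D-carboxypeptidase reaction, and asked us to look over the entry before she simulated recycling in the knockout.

Reopen the raw files and look for UDP-MurNAc-tetrapeptide before running any simulation. If her assignment is right, Mpl should be ligating untrimmed peptides, making this precursor abundant while UDP-MurNAc-pentapeptide declines. If it stays undetectable in runs that readily detect the pentapeptide precursor, the entry is doubtful.

Her reasoning overlooked the source of the fragments. Periplasmic L,D-transpeptidases create tripeptide stems in the wall, and turnover carries those stems into the soluble pool. Deleting one can give exactly her result, complementation included. The model would then shut down a recycling step that still works in the real mutant.

She should also analyze muramidase-digested walls, where loss of 3-3 links and of tripeptide and glycine-exchanged stems would indicate a transpeptidase. She should then compare cells and supernatants after deleting ampG in both backgrounds. Blocking import should abolish the anhydro-tetrapeptide difference if the enzyme is cytoplasmic.

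These signatures are not established for Cupriavidus, whose Mpl might reject tetrapeptides. Until the checks agree, she should leave the gene unassigned and simulate both alternatives.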